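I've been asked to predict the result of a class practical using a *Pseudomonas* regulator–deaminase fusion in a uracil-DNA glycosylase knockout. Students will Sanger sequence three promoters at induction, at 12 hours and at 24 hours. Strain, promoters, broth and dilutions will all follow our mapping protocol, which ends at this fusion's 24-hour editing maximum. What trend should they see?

I needn't fear that uracil excision will wipe out the edits, because the glycosylase is gone. I do notice that cells will be dividing while carrying possibly costly changes, which lets healthier lineages take over. That is probably why library yeast knockouts can endure stress that kills fresh ones. With these fusions, editing can likewise decline after about a day, probably through overgrowth.

For that to reverse the trend, though, sampling must extend into the period when losses exceed new edits. Ours stops at the established maximum, under identical conditions.

So I'll predict the ordinary rise: little editing at induction, more at 12 hours, and most at 24, with some scatter between groups. The practical can run as written.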